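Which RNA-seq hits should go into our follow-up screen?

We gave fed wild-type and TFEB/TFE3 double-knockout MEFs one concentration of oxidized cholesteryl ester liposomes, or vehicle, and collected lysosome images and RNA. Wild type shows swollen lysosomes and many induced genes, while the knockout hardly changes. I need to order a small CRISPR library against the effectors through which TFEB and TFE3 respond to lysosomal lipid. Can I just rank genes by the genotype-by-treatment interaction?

**Best answer:** That ranking could fill your library with genes that stayed quiet only because the lipid never arrived. These knockouts can take in less without any starvation, showing dimmer dextran and no detectable cholesterol increase from liposomes. Almost any lipid-responsive gene would then look factor-dependent. Experience varies between labs, so test your MEFs before ordering.

Titrate dose and time in both lines, sampling early and pushing the knockout higher. Assay washed cells for total cholesterol per milligram of protein and subtract matched vehicle to get load. Verify lysosomal delivery by imaging.

Then repeat the RNA collection at concentrations chosen to equalize load, ideally at several levels. Use one duration, check vehicle toxicity, retain an equal-dose pair, and measure load again in parallel wells.

For each gene, fit expression = genotype + load + genotype × load across the common range. Prioritize genes whose induction remains weaker at equal load. Those on a shared curve are probably explained by delivery. If you cannot get overlap, try loading first and acutely depleting the factors before choosing targets.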